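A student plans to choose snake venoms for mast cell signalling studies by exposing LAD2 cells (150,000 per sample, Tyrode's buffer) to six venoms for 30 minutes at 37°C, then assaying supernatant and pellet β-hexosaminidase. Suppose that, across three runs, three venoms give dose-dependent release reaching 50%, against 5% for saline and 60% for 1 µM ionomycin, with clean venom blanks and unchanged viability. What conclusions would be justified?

Percentage release is supernatant activity divided by supernatant plus pellet activity. Differences in cell number therefore cancel, but effects confined to one fraction do not, and venom is mostly in the supernatant. Venom colour or intrinsic enzyme activity could inflate that reading, as could leakage from damaged cells. Explaining a rise from 5% to 50% would take a large background signal or lysis of roughly half the cells, which the clean blanks and unchanged viability argue strongly against.

The blanks would not reveal venom degrading or inhibiting the released enzyme. That would lower apparent release, however, so it cannot explain the positives. It could conceal a response to one of the other three venoms only if most released activity disappeared within the short assay. This is unlikely, and would show as a fall in summed supernatant and pellet activity in the data already collected.

LAD2 cells also differ from primary mast cells in maturity and receptor expression, which could change sensitivity or the ranking of venoms. They nevertheless have functional regulated secretion, and every comparison here is within the same line. The difference limits extrapolation to tissues without making the release an artefact.

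The justified conclusion is that three venoms cause substantial, dose-dependent, non-lytic degranulation of LAD2 cells, reaching about 80% of the ionomycin response after saline subtraction, or 45/55. They are sound choices for signalling studies, preferably at submaximal doses. The results do not yet identify the active components or receptors, and any negatives apply only to the doses and time tested.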